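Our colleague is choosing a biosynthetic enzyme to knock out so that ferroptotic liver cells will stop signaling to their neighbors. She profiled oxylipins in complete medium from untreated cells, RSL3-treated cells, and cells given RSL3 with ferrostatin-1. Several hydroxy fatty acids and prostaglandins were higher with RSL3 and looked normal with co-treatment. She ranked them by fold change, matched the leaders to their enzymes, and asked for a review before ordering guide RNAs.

Each concentration reflects what the medium supplied, plus what cells made, minus what they consumed. Killing cells can therefore raise a lipid without any extra synthesis, and her ranking could point to an irrelevant enzyme. Ferrostatin-1 can also depress normal prostaglandin production, making co-treatment look normal while induction persists.

Before ordering, she should run untreated vehicle controls (V), RSL3 (I), ferrostatin-1 only (F), the combination (IF), and cell-free medium (M) side by side, matching serum and timing and recording cell numbers and death. Only lipids with I above both V and M should remain candidates.

For those, she should confirm that F is quantifiable and compare it with V, since suppression may differ between cell types. She should then test the interaction by two-way ANOVA on log concentrations. Enzymes deserve priority when their products show IF/F near one and clearly below I/V, especially if a second inducer and a genetic rescue agree. Similar ratios leave the link to ferroptosis open. Her present data exclude neither basal suppression nor lost consumption.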